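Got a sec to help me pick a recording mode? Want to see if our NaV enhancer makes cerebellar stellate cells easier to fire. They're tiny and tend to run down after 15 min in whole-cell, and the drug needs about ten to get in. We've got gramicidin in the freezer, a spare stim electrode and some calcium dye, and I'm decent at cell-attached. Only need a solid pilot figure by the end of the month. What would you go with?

I'd go with cell-attached. You're already good at it, it avoids the dialysis that probably causes your rundown, and stellate cells usually fire spontaneously in slices, so firing rate gives you a simple readout.

- Use ACSF-filled pipettes of about 4 to 6 MΩ and a loose seal of a few tens of megohms. Keep the holding current at zero, since even small currents can drive these cells.
- Pick cells in the outer third of the molecular layer, and hold the temperature steady at 32 to 34 °C.
- Block synaptic input with 10 µM NBQX, 50 µM D-AP5 and 10 µM gabazine, so that a change points to intrinsic excitability.
- Record five to ten stable minutes, apply drug for fifteen, and wash for fifteen to twenty if the cell lasts. Compare the last three minutes of baseline and drug.
- Aim for eight or so drug cells and a similar number of interleaved vehicle cells from at least three animals, using one cell per slice.

Run a couple of vehicle recordings first, because pipette contact alone can make the rate creep up. If it does, use a looser seal and a longer settling period.

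If cells are mostly silent, the first few show no rate change, or you want a more direct test of being easier to fire, add the stim electrode. A NaV enhancer may turn near-threshold synaptic inputs into spikes without changing sustained firing, though that's uncertain in stellate cells. Leave out the glutamate blockers, stimulate parallel fibres at an intensity giving about 50% spike probability, and track that through drug or vehicle wash-in with the intensity fixed. The catch is that the drug could also act on the fibres, so monitor the fibre volley if you can.

Gramicidin is the better follow-up when you need threshold and rheobase, but perforation often takes 20 to 40 minutes and the yield would put your deadline at risk. I'd skip the calcium dye, which reports rate changes poorly in tonically firing cells.

For the figure, show example traces, a normalized time course for drug and vehicle, and paired firing rates for every cell.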